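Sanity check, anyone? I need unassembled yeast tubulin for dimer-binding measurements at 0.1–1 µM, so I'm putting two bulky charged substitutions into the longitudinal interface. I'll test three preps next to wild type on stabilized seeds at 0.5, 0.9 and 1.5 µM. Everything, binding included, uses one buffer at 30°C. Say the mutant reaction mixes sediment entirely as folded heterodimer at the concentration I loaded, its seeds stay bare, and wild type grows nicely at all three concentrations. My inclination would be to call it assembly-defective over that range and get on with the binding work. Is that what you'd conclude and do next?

Bare seeds can mean several things, so I want to see which explanations would survive these results. The buffer, nucleotide or seeds could be unable to support growth, or the concentrations could simply be too low. But wild type growing at 0.5, 0.9 and 1.5 µM under the same conditions removes those possibilities. Such concentrations would be low for mammalian brain tubulin, but yeast tubulin assembles readily there, and the control would demonstrate it directly.

Two bulky charged substitutions could also wreck the protein, leaving seeds bare because the mutant had unfolded, aggregated or stuck to the tube. Here the sedimentation carries a lot of weight, because it is done on the reaction mixes themselves. Recovering everything as folded heterodimer at the loaded concentration means the seeds really were offered the intended amount of intact protein. It also excludes an appreciable population of small oligomers, which microscopy could miss and which would complicate a binding curve. Agreement across three preps makes a purification accident unlikely.

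Next I ask whether the result transfers to the binding experiment. Buffer and temperature are identical, and the highest test concentration exceeds the top of the binding range by half. Nothing is tested between 0.1 and 0.5 µM, but dilution disfavors assembly, so a protein that stays unassembled at the higher concentrations should not begin polymerizing there. It might assemble at 10 µM or with a stabilizing drug, but the claim doesn't extend to those conditions.

A mutant with one intact longitudinal face might still attach to a seed end and cap it without producing visible growth. That would matter for describing exactly how the mutation blocks elongation. It doesn't affect whether the protein supplies unassembled dimers in solution, which is what the measurements require and what the sedimentation would have shown.

So yes, given those results I would call the mutant assembly-defective over the tested range, in that buffer at 30°C, and get on with the binding work.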